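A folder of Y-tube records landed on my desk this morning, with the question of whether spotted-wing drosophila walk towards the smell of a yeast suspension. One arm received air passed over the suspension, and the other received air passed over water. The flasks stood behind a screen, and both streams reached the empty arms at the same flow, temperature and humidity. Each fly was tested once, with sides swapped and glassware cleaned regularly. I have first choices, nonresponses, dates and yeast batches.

My first question is whether water is a fair control. It can be a poor one when flies can see and touch droplets. A paste remains as a moist, raised object while water disappears, and flies may visit that object regardless of its ingredients. In such an arena I would pair bait with plain agar and also test agar against water.

These flies, however, never saw or touched either source. They met two empty arms carrying equally humid air. There was no lump to investigate, and the streams differed only in what the suspension gave off. Water is the appropriate blank, so I'll do the ordinary analysis.

1. I'll check that every record identifies the yeast side and uses the same rule for a choice and the same time limit.

2. I'll count yeast choices, water choices and nonresponders. Nonresponders will be reported, but left out of the preference calculation.

3. I'll calculate the proportion choosing yeast as yeast choices divided by the sum of yeast and water choices.

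4. I'll tabulate that proportion by side, date and batch, looking for a favoured arm or one unusual session driving the result.

5. If sides are balanced and choices can reasonably be treated as independent, I'll use a two-sided exact binomial test against 0.5 and give a 95% confidence interval. If choices cluster by day or batch, I'll use a logistic model that accounts for that grouping and includes side.

6. I'll report a preference for yeast odour if the interval lies above 0.5, and avoidance if it lies below. An interval spanning 0.5 leaves the question open and does not prove indifference.

The conclusion will cover walking choices in this apparatus. Feeding, long-range attraction and trap performance would each need their own experiments, but the question I was given can be answered from this folder.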